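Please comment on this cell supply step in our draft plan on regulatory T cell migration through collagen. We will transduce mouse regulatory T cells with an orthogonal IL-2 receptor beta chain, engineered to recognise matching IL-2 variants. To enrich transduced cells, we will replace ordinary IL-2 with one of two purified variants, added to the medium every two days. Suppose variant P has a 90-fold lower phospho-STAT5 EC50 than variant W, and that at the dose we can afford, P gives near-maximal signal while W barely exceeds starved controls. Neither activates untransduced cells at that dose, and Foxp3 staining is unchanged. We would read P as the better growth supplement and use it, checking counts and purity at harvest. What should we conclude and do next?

Phospho-STAT5 is a quick signalling readout, and I am being asked to trust it for days of growth. That usually works with IL-2 when the signal reaches the right cells, lasts long enough and preserves their identity. Does anything here break that link?

Duration is my first doubt. A tightly binding cytokine can be internalised and consumed faster, so a weaker variant sometimes supports more growth than its EC50 suggests, especially with two days between feeds. But that reversal needs the weaker ligand to deliver a useful signal. At the affordable dose, W barely exceeds starvation before any depletion has occurred. Lasting longer at that level is unlikely to beat P, which starts near maximum. P might fade between feeds, but that would argue for adjusting its schedule, and poor yield would show in the planned counts.

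Could strong stimulation be harmful? It can push conventional effector cells towards terminal differentiation or death. From regulatory T cell biology, though, I know these cells make almost no IL-2 and depend on STAT5 for survival and Foxp3 maintenance. They are routinely expanded in abundant IL-2, and the unchanged Foxp3 staining gives me no reason to suspect trouble.

Greater potency might also cost selectivity, letting untransduced cells grow through their ordinary receptor. Yet neither variant activates them at the working dose. Their CD25 could capture some ligand, but capture alone will not sustain them, and purity is already being measured at harvest.

Finally, IL-2 signalling might influence movement through collagen. This step only supplies cells, however, and if all migration groups come from the same P-grown culture, they share that history. Cells half starved on W would be a more doubtful starting material.

None of my objections holds up against the stated conditions. I am fairly confident that P is the better growth supplement at this dose, although the 90-fold potency difference does not predict the size of the yield advantage. The lab should use P every two days, check counts and purity at harvest as drafted, and proceed to the migration experiments.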